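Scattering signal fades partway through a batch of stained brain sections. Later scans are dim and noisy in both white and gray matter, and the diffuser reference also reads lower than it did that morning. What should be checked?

Check the illumination first, since a dimmer diffuser reading points to the instrument. The likeliest cause is an LED losing output as it heats, or a faltering power supply. Let it cool for 30 minutes, then image the diffuser every few minutes. Recovery followed by fading suggests overheating, so check the fan and reduce the drive current. If it stays dim, reseat the cables and any light guide, then try another supply or source.

Next, compare exposure, gain, aperture and lamp position with the morning's setup, disable automatic settings, and inspect the optics for smears.

Once the reference is stable, rescan an early slide to confirm recovery, then repeat the affected scans with fresh dark and diffuser frames, because rescaling won't remove the noise. In future, read the diffuser every few slides.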